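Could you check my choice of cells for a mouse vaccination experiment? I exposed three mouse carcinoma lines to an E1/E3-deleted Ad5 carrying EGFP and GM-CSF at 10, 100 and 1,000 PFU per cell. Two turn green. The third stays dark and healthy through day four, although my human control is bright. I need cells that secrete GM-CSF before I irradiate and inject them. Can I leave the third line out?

Yes, leave it out and continue with the two green lines.

A dark culture can mislead when the adenovirus retains E1A. Infection of mouse tumor cells can then stall after early gene expression, so a line with no fluorescence or killing may still make E1A, raise surface MHC I and CD80, and respond to treatment in mice. With such a virus, an E1A blot decides which lines stay in an immune study.

Your vector is E1-deleted. It has no E1A to express, and that blot would be blank whether or not the vector entered. You need transgene expression, for which EGFP is a sensible first screen.

Measure the green fraction and viability at each dose at 48 hours, using mock cells to set the gate. Assay GM-CSF in the medium by ELISA, normalized to viable cell number and collection time. Choose the line and lowest dose that give adequate secretion with good viability, then confirm that secretion continues after irradiation. Record the third line as showing no detectable reporter expression under these conditions.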